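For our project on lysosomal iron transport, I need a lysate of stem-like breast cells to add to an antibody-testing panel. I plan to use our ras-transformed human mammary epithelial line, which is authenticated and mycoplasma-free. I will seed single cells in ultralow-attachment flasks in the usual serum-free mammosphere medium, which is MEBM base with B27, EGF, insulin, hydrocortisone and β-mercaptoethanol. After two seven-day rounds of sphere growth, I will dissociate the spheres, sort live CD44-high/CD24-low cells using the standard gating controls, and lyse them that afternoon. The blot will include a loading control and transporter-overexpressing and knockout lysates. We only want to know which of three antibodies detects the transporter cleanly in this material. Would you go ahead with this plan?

The lysate only has to show which antibody gives a clean transporter band in this material, so a flaw matters if it could change that ranking.

I would look first at the medium. B27 supplies transferrin and antioxidants, and β-mercaptoethanol helps cells acquire cystine, so these conditions could alter iron handling and sensitivity to oxidative death. That would matter if you were measuring lysosomal iron or ferroptosis. Here it might shift the transporter's abundance, but all three antibodies face the same lysate, and I know of no reason to expect the protein to disappear.

Dissociation is the next possibility, since proteases can trim surface markers and sorting stresses cells. However, you are gating live, dissociated cells with the standard controls, and a lysosomal protein is largely sheltered from enzymes outside the cell. Lysing that afternoon also leaves little time for the sorted population to drift. Nor does it matter that CD44-high/CD24-low is an imperfect definition of stemness, because you are making no claim about stem cell function.

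Could you end up with too little material? Two sphere rounds and a sort can give modest yields, but ras-transformed mammary lines generally grow well as spheres, and you need only a few lanes. The sorter will give you a cell count anyway, so that is no reason to redesign the culture.

The error that could really mislead you is accepting a tidy band that belongs to another protein, especially as membrane transporters often run away from their predicted size. Your panel already addresses this. The overexpressing lysate shows whether each antibody recognises the target and roughly where it runs, while the knockout exposes unrelated bands. If the sphere lane is blank, those lanes and the loading control help separate a failed blot from insufficient sensitivity at endogenous levels.

None of these concerns survives for so narrow a question, and I am confident the design is adequate. Yes, go ahead as written.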